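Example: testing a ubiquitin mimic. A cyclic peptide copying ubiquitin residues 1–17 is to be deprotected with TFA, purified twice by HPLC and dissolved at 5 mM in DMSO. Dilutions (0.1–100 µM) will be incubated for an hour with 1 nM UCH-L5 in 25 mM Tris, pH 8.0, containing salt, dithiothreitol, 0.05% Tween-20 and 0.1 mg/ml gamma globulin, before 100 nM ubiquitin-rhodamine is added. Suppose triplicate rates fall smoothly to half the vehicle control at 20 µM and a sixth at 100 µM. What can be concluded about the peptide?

At 20 µM, the peptide is in 20,000-fold excess over the enzyme, which raises the question of whether aggregates, solvent or synthesis residues could be lowering the signal. The excess itself is unremarkable, since occupancy by a weak ligand depends on its concentration relative to its dissociation constant.

The possible artefacts are small here. The stock contributes 0.4% DMSO at the midpoint and 2% at the top dose, levels that such assays generally tolerate, and rates are compared with vehicle. Two HPLC purifications should remove cleavage reagents, and a few equivalents of trifluoroacetate counterion would amount to well under 1 mM, too little to disturb 25 mM Tris. Tween-20 and gamma globulin suppress inhibition by aggregation or adsorption, while dithiothreitol keeps the catalytic cysteine reduced. This sequence also has no chromophore that absorbs at rhodamine wavelengths.

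The curve fits ordinary inhibition as well. For a single site with a midpoint of 20 µM, the activity remaining at 100 µM should be 1/(1 + 100/20), or one sixth, exactly as observed. Aggregation and denaturation often give much steeper curves.

The peptide can therefore be taken as a real, modestly potent inhibitor of ubiquitin-rhodamine cleavage by UCH-L5, with an IC50 of about 20 µM and a Hill slope near 1 under these conditions. That is consistent with its design as a ubiquitin mimic, although this experiment does not locate its binding site.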